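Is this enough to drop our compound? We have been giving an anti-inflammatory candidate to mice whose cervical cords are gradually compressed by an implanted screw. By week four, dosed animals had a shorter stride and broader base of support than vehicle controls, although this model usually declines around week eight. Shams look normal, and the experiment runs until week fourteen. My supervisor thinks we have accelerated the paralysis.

Don't drop it on that evidence. A compound can protect motor capacity yet heighten pain, and a mouse protecting tender paws takes short, wide steps. Changes arriving before the expected motor onset make that worth investigating.

Start fortnightly sensory testing now, shams included. Let mice settle for an hour, count responses to ten applications of a 0.4 g von Frey filament per paw, and take the mean of three tail flick latencies. Collect preoperative baselines next time.

At week fourteen, time uninterrupted swims clear of the walls at 25–30°C and calculate speed. Buoyancy minimizes painful paw loading. Leave accelerating rotarod training and testing until then as well, because regular exercise might alter the disease.

Compare both outcomes with matched shams. If dosed mice do worse than vehicle mice, your supervisor's reading gains support. If they do better while being more sensitive, suspect guarding and report the pain as a separate adverse finding. That causal link is not firmly established, so try recording gait again under a non-sedating analgesic.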